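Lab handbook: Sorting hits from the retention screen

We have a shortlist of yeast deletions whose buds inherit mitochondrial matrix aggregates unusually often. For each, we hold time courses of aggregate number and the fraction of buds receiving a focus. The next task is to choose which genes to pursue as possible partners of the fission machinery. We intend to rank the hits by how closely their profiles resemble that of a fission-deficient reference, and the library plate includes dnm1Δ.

1. **Use dnm1Δ fzo1Δ as the reference.** It loses fission while staying tubular. The library's dnm1Δ forms aggregate-concentrating nets and can retain better than wild type, so ranking against it could bury the hits you want. Scaling by mitochondrial volume cannot undo that local concentration.

2. **Make dnm1Δ mgm1Δ a second reference.** Its matrix is thought to be discontinuous, so it indicates what happens when residual clustering through the matrix also stops. Interpret it cautiously, because Mgm1 shapes cristae.

3. **Build both from dnm1Δ.** Removing fusion first leads to mitochondrial DNA loss. Confirm tubules without fission by imaging every ten seconds.

4. **Run references, wild type and hits together.** Induce for 90 minutes, follow for at least 90 more, and score 150–300 cells each. Match starting aggregate counts, since these affect inheritance.

5. **Inspect each hit's mitochondria.** Nets could mask part of its defect too.

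6. **Prioritize tubular hits with slow clustering and high inheritance.** Call them remodeling candidates, because the references also lack fusion, and then measure their fission directly.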